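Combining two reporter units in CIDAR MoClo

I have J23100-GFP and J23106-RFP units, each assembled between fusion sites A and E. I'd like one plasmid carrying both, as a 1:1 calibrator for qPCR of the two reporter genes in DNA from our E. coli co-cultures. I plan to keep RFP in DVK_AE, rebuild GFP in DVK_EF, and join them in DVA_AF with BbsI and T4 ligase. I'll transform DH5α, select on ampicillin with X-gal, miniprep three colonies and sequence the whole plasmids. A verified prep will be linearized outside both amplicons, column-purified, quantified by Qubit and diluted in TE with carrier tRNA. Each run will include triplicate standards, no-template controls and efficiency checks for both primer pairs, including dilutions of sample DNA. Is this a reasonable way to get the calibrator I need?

Ordered assembly depends on each junction having its own matching overhang. Two units that both run from A to E could not be joined in sequence, but rebuilding GFP between E and F resolves this, using the corresponding EB promoter and DF terminator parts. BbsI then releases both units from their kanamycin vectors for ligation into DVA_AF. Ampicillin selects against the donors, and X-gal identifies destination vector that retains its lacZ fragment.

Stability is a more specific concern. The two promoters are closely related, and the units may share ribosome binding sites and terminators, so a deletion between repeats could remove one reporter. Constitutive expression might also favor mutants. However, the repeats are short, DH5α is deficient in RecA, and whole-plasmid sequencing of the prep being used should expose any substantial rearrangement. Unequal promoter strength and fluorescence are irrelevant because the assay counts DNA. Standard GFP and RFP sequences are also different enough to allow specific primers.

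Plasmid standards behave best when they amplify like the samples. Supercoiling can delay early amplification, and linearizing outside both amplicons removes that effect from the calibrator while preserving one copy of each target. Reporters in the samples may still be supercoiled, which could affect absolute counts, but this should largely cancel in a ratio between similar constructs extracted together. Sample dilutions will test for inhibition and unequal efficiency. Qubit error would shift both standard curves equally, leaving the ratio intact, and carrier tRNA is added after quantification, where it limits adsorption without inflating the reading. Plasmid copy number could differ between the cultured strains, but that affects conversion to cell numbers rather than calibration of gene copies.

None of these risks warrants a change, so the construction should go ahead as planned. It is very likely to provide a dependable 1:1 calibrator, with the resulting measurements understood as the relative abundance of the two reporter genes in the extracted DNA.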